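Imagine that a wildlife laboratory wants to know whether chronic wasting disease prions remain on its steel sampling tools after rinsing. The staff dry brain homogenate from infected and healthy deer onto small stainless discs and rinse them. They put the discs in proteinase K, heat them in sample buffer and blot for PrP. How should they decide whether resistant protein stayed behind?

They should ask which discs keep their signal. You learned that resistant PrP runs 6–8 kDa lower after digestion, but on steel it can give weaker bands that stay put, so that rule could miss contamination. Run each kind of disc with and without protease, and confirm that liquid homogenates digest normally. When healthy discs go from clearly positive to blank, whatever PrP survives on infected discs counts as resistant, shifted or not. Support for this comes only from mouse-adapted prions, so those same controls must reveal what deer material does.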